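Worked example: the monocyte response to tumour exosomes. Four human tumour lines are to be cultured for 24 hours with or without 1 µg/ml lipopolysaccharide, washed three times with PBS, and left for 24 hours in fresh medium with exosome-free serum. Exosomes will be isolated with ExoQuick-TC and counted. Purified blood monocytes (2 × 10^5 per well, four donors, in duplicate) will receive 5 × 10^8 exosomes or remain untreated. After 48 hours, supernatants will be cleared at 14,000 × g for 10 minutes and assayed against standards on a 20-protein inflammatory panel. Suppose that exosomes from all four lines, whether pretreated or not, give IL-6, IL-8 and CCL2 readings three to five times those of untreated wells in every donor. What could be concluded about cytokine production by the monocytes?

The assay measures cytokine in the well, whatever its source. If the inference of monocyte production were wrong, the unseen step would be the addition of cytokine with the exosomes. Tumour cells can secrete all three proteins, ExoQuick brings down some soluble protein, and a brief 14,000 × g spin removes neither free cytokine nor most exosomes. Untreated wells cannot reveal this.

The amount required matters, however. Cultured monocytes commonly release nanograms per millilitre of IL-8, and often substantial CCL2, so tripling those readings would take roughly a nanogram or more per well. One nanogram of IL-8 corresponds to about 150 molecules for every added particle, a heavy load for a preparation from which most of the medium has been discarded. Carryover could matter more for IL-6, whose baseline is lower. Yet it would add a fixed amount that varied with the tumour line, whereas the result is a similar fold increase across four lines and four donors. It is unlikely to explain the whole pattern.

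Residual lipopolysaccharide could survive three washes at levels that stimulate monocytes, but it cannot explain the equal response to exosomes from cells never exposed to it. A stimulus shared by every preparation, such as precipitated serum material, polymer or background endotoxin, is harder to exclude, because the untreated wells receive none of these. That would alter the cause of the response, although the cytokines would still come from the monocytes.

The likeliest conclusion is that the preparations increase monocyte output of IL-6, IL-8 and CCL2, with no evident extra effect of pretreatment. Exosomes incubated without monocytes would measure any contribution from carryover. Attributing the response specifically to tumour exosomes would also require a mock isolate from unconditioned medium, ideally alongside vesicles purified by size exclusion.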